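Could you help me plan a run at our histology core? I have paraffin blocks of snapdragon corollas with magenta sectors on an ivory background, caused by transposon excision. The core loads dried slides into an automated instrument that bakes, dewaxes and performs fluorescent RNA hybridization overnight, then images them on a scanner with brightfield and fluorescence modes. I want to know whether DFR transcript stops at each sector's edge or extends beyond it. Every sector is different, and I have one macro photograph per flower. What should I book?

Book an extra brightfield scan of every slide before it enters the instrument, while the sections are still in paraffin. Snapdragon's magenta pigment can survive fixation, dehydration and embedding, then vanish during dewaxing and hybridization. Your automated run would therefore erase the best record of each sector. A macro photograph is a poor substitute, because its curved surface must be matched to a thin, shrunken slice.

1. Cut a trial section across a sector, mount and dry it, and inspect it unstained. Colour should lie in the epidermis, with ivory areas clear. Ask the core to omit eosin tracking dye from any new blocks.
2. Cut the experimental sections, recording their positions and orientations. Check that the pattern agrees between neighbours.
3. Scan them all before baking, with exposure and white balance locked. Capture overviews and detailed views of sector edges that include veins or distinctive cells.
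4. Have the core hold the run until you have opened the files and approved them. Autofocus may struggle with wax, and these scans cannot be repeated afterwards.
5. Hybridize as usual, including a sense probe or the platform's negative control to reveal residual pigment and autofluorescence. Rescan the same fields.
6. Register each pair on anatomy, never on the sector edge. Reserve some landmarks to measure registration error.
7. Mark colour and transcript edges independently, then count the epidermal cells between them in several flowers. Offsets below the registration error are unresolved.

Retention is a qualitative observation, and neither its completeness nor its positional accuracy has been measured. Check against fresh tissue before claiming agreement within a few cells. If your trial section is blank or smeared, use the macro photographs and whatever veins you can match. Finally, pigment can outlast RNA, so coloured cells without signal may have expressed DFR earlier.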